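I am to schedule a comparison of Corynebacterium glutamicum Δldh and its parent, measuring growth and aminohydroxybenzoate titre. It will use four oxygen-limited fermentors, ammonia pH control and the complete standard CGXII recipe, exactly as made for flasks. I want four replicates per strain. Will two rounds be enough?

One medium for both strains makes me pause, since an incomplete diet can make a mutant look inherently weak. That might demand extra supplemented runs. In fermentors like these, omitting urea roughly halves Δldh growth, for uncertain reasons, and redox balance gets blamed for a deficit that urea would remove. A good producer can then be lost unless it is ranked by product per biomass.

But that trap requires the omission. Complete CGXII already contains 5 g/L urea alongside its ammonium sulfate, so I need no additional medium groups. Two rounds will do. I'll put two vessels of each strain in each round, swap their positions between rounds, keep aeration, agitation and volume equal, and compare growth and titre as planned.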